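Dear student,

Put unlike things under one heading, and a strong effect in some of them will be blurred by the others. Canada's FRAX calculator treats all previous fractures as a single "yes". That serves someone with one old wrist fracture, but underestimates future risk after a painful spinal fracture or several breaks. You see the excess only by separating the histories.

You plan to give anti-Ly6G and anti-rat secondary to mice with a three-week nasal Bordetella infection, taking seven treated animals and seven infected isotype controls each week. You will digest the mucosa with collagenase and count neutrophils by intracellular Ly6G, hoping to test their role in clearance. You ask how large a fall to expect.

Your heading is "neutrophils", and beneath it lie Siglec-F+ and Siglec-F− cells, as distinct as those fracture histories. If they respond unequally, your total will understate one loss and overstate the other, and you may misjudge what you tested.

I can't give you a percentage. With prolonged treatment, Siglec-F+ cells can stay low while Siglec-F− cells fall unreliably, so be prepared for a middling total. That is an unexplained observation, and other laboratories have had mixed results, so find out whether it holds for you.

Add Siglec-F to your surface stain. On days 7, 14 and 21, report both subsets as percentages and absolute counts, each against its own control value. If clearance is unchanged, leave open a role for whichever subset survived.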